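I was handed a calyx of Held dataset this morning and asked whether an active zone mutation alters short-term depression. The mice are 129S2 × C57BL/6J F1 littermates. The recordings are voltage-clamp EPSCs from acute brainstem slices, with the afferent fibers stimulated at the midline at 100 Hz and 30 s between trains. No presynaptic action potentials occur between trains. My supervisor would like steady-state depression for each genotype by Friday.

A depression ratio only shows how much strength is lost relative to the baseline, so it depends on what the synapse was doing beforehand. In a living mouse, the calyx fires even in silence. These hybrids do so about twice as fast as C57BL/6J, which probably leaves them tonically depressed and explains why sound adds so little. For an in vivo project, I would ask for young adult C57BL/6J mice and concentrate on cells below about 20 Hz.

My recordings, though, come from slices. The cochlea is disconnected, the afferents are silent between trains, and 30 s allows ample recovery. The first EPSC therefore comes from a rested terminal. I have no reason to request another strain, and there are no spontaneous rates to sort by.

I will do the standard analysis. After checking series resistance and the stability of the first response across trains, I will divide the mean of the last five EPSCs by the first, average the repeats within each cell, and compare genotypes with cells nested within mice.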